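With ten millimolar magnesium in the tube, the repair enzyme APE1 readily cuts DNA where a base is missing. Attach a peptide to that site and it looks resistant. Yet lower the magnesium, acidify slightly, and it is slowly cut. Nobody knows why. Conditions that suit the familiar substrate can make a newcomer look hopeless.

Now take a problem in protein storage.

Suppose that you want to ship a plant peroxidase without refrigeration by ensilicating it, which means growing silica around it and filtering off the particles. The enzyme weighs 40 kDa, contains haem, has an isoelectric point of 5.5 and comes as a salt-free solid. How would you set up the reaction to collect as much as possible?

You could look up the standard buffer, Tris at pH 7. But that suits basic proteins, just as high magnesium suits the plain DNA site. Your acidic peroxidase is the newcomer. It may give no filterable powder, probably because it attracts negative silica poorly, and you would abandon a workable project.

The analogy can't supply the cure, which you simply have to know: 50 millimolar glycine at pH 7.4 can give nearly complete capture. Adding magnesium to Tris can make precipitate while missing most of the protein. Since glycine has been tried on few proteins, compare it with Tris in one-millilitre trials at one milligram per millilitre. Add prehydrolysed tetraethyl orthosilicate at one to fifty, keep an eye on the pH, and spin after an hour. Subtract the protein in the supernatant and wash from your input, and scale up the buffer that captures more.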